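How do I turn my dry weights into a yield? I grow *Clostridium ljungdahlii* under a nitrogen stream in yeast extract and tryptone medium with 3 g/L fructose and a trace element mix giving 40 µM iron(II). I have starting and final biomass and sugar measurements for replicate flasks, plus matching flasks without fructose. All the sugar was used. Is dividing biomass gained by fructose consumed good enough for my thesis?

Yes, once you allow for growth on the complex ingredients. Calculate yield as (biomass gain with fructose − biomass gain without fructose)/fructose consumed, with everything in g/L. Multiply by 180.16 if you want grams of cells per mole.

This ratio understates what an acetogen can achieve when it depends on yeast extract and tryptone for iron and exhausts that supply early. Sugar then keeps disappearing while little biomass forms. Your trace mix removes that concern. At a rough requirement of 5 µmol iron per gram of fructose, your cultures need around 15 µM, and you add 40 µM. The requirement is only an estimate, but that is a comfortable margin, so use the measurements you have.

Work out the yield for each flask and give the mean and standard deviation. Make sure the pellets were washed and dried to constant weight, because leftover medium adds mass. Call the result an apparent yield in complex medium, since the yeast extract and tryptone also contribute cell material, and list the composition beside it.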